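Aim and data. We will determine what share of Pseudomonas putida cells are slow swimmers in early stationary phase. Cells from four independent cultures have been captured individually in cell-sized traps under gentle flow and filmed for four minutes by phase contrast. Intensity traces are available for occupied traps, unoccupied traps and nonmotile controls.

Planned analysis. Trapped swimmers can slow temporarily, so whole-movie scores could overcount slow cells. We will instead divide the intensity standard deviation in sliding 5-second windows by that of unoccupied traps. If pooled values are bimodal, the crossing of two fitted, weighted Gaussians will define slow windows. Our primary outcome is the share of cells slow in over 90% of windows, a provisional cutoff we will vary. Switching cells, consistently fast cells and time spent slow will be reported separately. An outcome still declining with recording length will count as an upper bound.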